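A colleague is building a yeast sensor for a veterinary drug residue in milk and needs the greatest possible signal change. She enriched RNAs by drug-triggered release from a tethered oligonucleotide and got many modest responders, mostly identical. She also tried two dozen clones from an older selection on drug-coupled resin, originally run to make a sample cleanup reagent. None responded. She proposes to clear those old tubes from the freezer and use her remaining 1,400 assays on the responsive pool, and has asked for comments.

Keep the old tubes, because they deserve most of the remaining assays.

The responsive pool came from Capture-SELEX, which favours RNAs that change shape on binding. It also demands an exposed docking sequence. Aptamers that build that sequence into their structure are rinsed away each round, even if they would make the best sensor. With one sequence already repeating, further screening there will add little.

The resin selection imposed no such demand. It did not favour switching either, so two dozen silent clones are unsurprising. Being 95% sure of seeing a hit at frequency f takes about 3/f clones. Her sample was only adequate for hits as common as one in eight.

I recommend the following revision.

1. Retain the best capture clones for comparison, and run no further capture rounds.
2. Check that the resin linkage left the drug's binding groups exposed. If no linkage can, stay with capture alone.
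3. Retrieve approximately column rounds six, eight and ten. If they are missing, repeat about ten rounds from naive library, preclearing on blank resin, binding, washing with twelve column volumes and eluting with roughly 500 µM drug. Strengthen washing after enrichment, counter-select if nonspecific retention increases, and store every round, as reducing the drug concentration can lose good switches.
4. Clone each pool separately into the reporter's 5′ UTR and presort for expression without drug.
5. Assay 100 clones per pool. Correct each reading with a constitutive second fluorophore, then divide the drug-free value by the drug-treated value.
6. Use the other 1,100 assays on the late column pools, ranking individual clones. Neither a flat pool median nor a low read count is grounds for rejection.
7. Retransform the outliers, titrate the drug and test related compounds.
8. Alter the length and stability of each finalist's closing stem, which can widen the response considerably without changing affinity.

This advice rests on narrow evidence, and her present clone may still win. If a column hit beats it, she should test its hybridisation to the capture oligonucleotide to learn whether her own selection could have recovered it.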